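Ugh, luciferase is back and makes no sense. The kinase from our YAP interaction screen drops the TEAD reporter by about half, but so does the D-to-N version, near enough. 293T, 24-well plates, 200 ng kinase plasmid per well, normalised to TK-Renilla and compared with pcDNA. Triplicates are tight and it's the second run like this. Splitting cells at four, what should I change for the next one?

Titrate the kinase down and add an unrelated protein control. At 200 ng, my first suspect is competition for expression machinery, which empty pcDNA doesn't control for well.

Seed enough today for 10, 30, 100 and 200 ng each of wild type, D-to-N and GFP in the same backbone, topped up to equal DNA. With pcDNA alone, that's 39 wells in triplicate, so two plates, plus wells for a blot. Keep density even and subconfluent at harvest, since crowding suppresses YAP. Include LATS2 as a positive control if you have it.

- If GFP also lowers the reporter, or the kinases separate at lower doses, it's overexpression. Use the lowest dose that works.
- If Renilla rises while firefly stays flat, it's the normaliser. Check your existing raw counts before four, and if so, normalise to total protein or another control reporter.
- If both kinases repress at low doses and GFP doesn't, it may be real and independent of catalysis, perhaps through holding YAP in the cytoplasm. Follow up with YAP localisation and CTGF and CYR61 qPCR.

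Blot both versions, since unequal expression could hide a difference. If they still match, try a catalytic lysine mutant to exclude residual activity, then knock down the endogenous kinase and rescue with each version.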